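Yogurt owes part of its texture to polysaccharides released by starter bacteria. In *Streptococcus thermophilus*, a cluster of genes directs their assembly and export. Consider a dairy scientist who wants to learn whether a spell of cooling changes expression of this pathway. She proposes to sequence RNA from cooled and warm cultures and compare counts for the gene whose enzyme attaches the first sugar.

Quantify each gene in the cluster, together with polysaccharide per cell, throughout cooling and rewarming. Use replicate cultures, time-matched controls and stranded libraries. Neighboring genes need not give the same answer. The established example is the microcystin cluster of a single *Microcystis* strain, where nitrogen starvation yields increased, decreased and apparently steady readings as cellular product declines. A chosen representative can thus conceal or invert the apparent response. Until one gene is shown to follow the others and the polysaccharide in this starter during cooling, confine each result to the gene measured and report them all.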